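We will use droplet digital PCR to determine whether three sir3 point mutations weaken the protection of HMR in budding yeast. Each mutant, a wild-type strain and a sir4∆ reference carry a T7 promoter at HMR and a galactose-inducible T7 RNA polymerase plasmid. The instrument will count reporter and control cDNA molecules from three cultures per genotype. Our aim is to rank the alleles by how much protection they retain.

Alleles will be ranked after brief induction. Even intact silent chromatin leaks under sustained polymerase exposure, so galactose-grown cultures could compress a roughly hundredfold range to a few-fold. Precise counting cannot recover that lost range.

Cells will remain galactose-free, growing in 2% raffinose, until they receive 2% galactose. Sampling will occur at 0, 0.5, 1, 2, 4 and 8 hours. Each genotype's score will be the sir4∆ reporter/control ratio divided by its own. We will report two-hour scores, subject to a pilot confirming high reference signal and near-baseline wild-type signal at that time.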